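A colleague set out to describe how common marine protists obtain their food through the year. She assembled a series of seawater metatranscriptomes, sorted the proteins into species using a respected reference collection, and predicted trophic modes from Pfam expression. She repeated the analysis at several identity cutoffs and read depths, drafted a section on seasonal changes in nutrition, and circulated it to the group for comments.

Species profiles like these arise by keeping only the community transcripts that resemble a reference. Whatever the reference lacks reaches the classifier as apparent silence, so identical reads can yield a seasonal switch with one collection and none with another. Her checks all shared one collection and its gaps.

The main revision is to redo the binning against a second database covering her species, ideally built from different transcriptomes. She should hold the search settings, feature preparation, completeness rule and classifier constant, then display monthly majority calls for each database in adjacent rows. Sparse data should be marked separately from conflicting calls, and any switch confined to one row is unresolved.

She should also add up transcripts per million by KEGG pathway in every bin, setting photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy. Even a unanimous phototrophic call is doubtful where photosynthesis transcripts are scarce.

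Only shifts passing both checks belong in her conclusions, as predictions awaiting feeding measurements. How often databases reverse calls is unknown, so she needs to check each species.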